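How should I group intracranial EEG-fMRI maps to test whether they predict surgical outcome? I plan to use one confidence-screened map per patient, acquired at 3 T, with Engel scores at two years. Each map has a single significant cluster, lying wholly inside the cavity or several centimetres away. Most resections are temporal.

Short follow-up is the usual concern, but two years is adequate.

A two-way split does invite another question: could either group hide patients with different prospects, blurring the contrast? With implanted electrodes, patients whose strongest peak is spared can do well when a weaker cluster is removed, possibly because artefact distorts the ranking. Such partial matches are best called indeterminate, though reports conflict and centres that have them should check their outcomes.

Your maps, however, have no weaker clusters and no partial overlaps. Sparing the peak necessarily means removing no significant activation, so there is no intermediate group to dilute anything.

Classify each peak as resected or spared, cross that with Engel I–II versus III–IV, and run Fisher's exact test. Report predictive values with their confidence intervals.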